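When a drug affects two processes that feed one outcome, comparison with vehicle assigns everything to whichever process I had in mind. Today's reading offered two examples.

Endocytosis inhibitors are supposed to stop cells from swallowing DNA nanostructures, but pretreated cells can also bind fewer particles in the first place. Nobody knows why. Counting only what gets inside makes the entry block look too strong.

Ivermectin silences mouse neurons fitted with an engineered channel, but at high doses it reduces sleep without that channel. The neurons get credit for the drug's own action unless the dose is lowered and mice lacking a working channel are tested.

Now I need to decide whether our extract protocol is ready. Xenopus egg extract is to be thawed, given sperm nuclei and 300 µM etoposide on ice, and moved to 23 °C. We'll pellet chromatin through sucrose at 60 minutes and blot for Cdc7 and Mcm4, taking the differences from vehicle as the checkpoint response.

Nuclei have to assemble to recruit Cdc7 efficiently, it seems, much as particles must attach before entering, and our drug precedes that step. Etoposide can trap topoisomerase II on decondensing sperm, leaving undersized nuclei short of Cdc7. I would mistake that for checkpoint regulation. I'd also overread Mcm4, whose phosphorylation probably collapses only when checkpoint-driven dephosphorylation meets a kinase no longer in excess.

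Caffeine gives me something like the channel-free mouse, since it shows what the drug does with the checkpoint disabled. But where the sleep researchers adjust dose, I need to adjust timing.

I'll rewrite the protocol so that sperm incubate first, and etoposide follows at about 30 minutes, once microscopy shows nuclei. I'll verify that the checkpoint still fires. Findings elsewhere are mixed, so I'll keep a time-zero arm and run both timings with and without 5 mM caffeine. If only the early arm has small nuclei and low Cdc7 despite caffeine, I'll record that loss as checkpoint-independent, even if Mcm4 recovers.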